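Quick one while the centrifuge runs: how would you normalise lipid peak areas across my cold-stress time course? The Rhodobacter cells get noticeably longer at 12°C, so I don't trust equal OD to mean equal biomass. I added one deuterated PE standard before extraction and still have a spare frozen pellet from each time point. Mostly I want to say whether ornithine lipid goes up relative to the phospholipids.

Use the ratio of ornithine lipid to phospholipids within each sample. Biomass cancels out, so the longer cells don't matter for your main question.

- Sum the peak areas for each class, using the same ion mode and adducts throughout, then divide ornithine lipid by the total of PE, PG and PC. Include all the acyl variants, since cold tends to shift unsaturation and a single species could mislead you.
- Report fold change from time zero, doing statistics on log ratios across biological replicates. The classes ionise differently, so this isn't mol%. Check that the trend also holds against each phospholipid class separately.
- Use the deuterated PE to check recovery and injection consistency. It cancels from the ratio too, and can't correct for ornithine lipid's different response.

The spare pellets will tell you whether ornithine lipid actually accumulates or the phospholipids just fall. Lyse them in SDS, run a BCA assay, and express each class as area relative to the standard per mg of protein, allowing for any difference in culture volume. Dry weight also works if the pellets are large enough.

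If you have a 12°C effect, compare it with a warm culture at a similar growth phase and with the same phosphate supply, because phosphate limitation alone raises ornithine lipid in Rhodobacter.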